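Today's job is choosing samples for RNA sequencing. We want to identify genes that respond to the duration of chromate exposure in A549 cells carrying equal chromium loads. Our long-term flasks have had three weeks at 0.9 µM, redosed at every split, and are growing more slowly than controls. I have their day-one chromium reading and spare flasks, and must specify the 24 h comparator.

Passaged A549 cells can end up holding only about a third of their day-one chromium concentration, despite redosing and slower growth. If I projected upward, I could overload the comparator and mistake dose-responsive genes for duration-responsive ones.

That fraction is not well established, so I will measure the spare flasks now and next week. With background subtracted, my estimate is 0.9 µM × chronic burden / day-one burden, possibly around 0.3 µM. I will test doses around that at equal density and confirm the match before sequencing anything.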